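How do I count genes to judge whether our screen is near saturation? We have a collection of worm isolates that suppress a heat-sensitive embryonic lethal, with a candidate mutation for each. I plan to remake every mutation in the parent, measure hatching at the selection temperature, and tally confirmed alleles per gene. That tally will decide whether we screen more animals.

Your tally could omit real suppressors, because a remade allele can barely rescue at the selection temperature. How often is unknown, as the evidence is one allele, so check your negatives. Retest them about half a degree cooler beside the unedited parent, and count those that clearly outperform it as partial suppressors. Revert each remaining candidate in its original isolate, then compare with the unreverted isolate at the selection temperature. Count it if rescue is lost or clearly weakened, leave it out otherwise, and judge saturation from that corrected tally.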